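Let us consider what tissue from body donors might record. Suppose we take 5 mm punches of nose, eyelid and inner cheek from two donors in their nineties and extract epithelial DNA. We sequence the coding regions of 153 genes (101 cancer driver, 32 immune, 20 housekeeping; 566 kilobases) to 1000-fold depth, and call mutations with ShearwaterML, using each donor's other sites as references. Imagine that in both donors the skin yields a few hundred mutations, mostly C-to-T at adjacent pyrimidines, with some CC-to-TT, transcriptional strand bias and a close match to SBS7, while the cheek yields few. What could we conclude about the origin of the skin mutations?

Think of a basal keratinocyte on your donor's nose. Over ninety years, daylight repeatedly joins adjacent pyrimidines in its DNA. It repairs most lesions, especially on the transcribed strand, but occasionally copies past one and fixes a C-to-T or CC-to-TT change. Its descendants inherit these and form a clone large enough to detect. A cell inside the cheek ages just as long, with almost no sunlight.

Could the wait after death, or any preservation, have written this pattern? Cytosines can deaminate during storage, but the lesions are scattered across individual molecules, whereas your calls need the same change in multiple reads above background. Such damage would not favour dipyrimidines with tandem changes, and should affect the cheek too. Even stray ultraviolet light after death could not produce clones, and the strand bias points to repair in living cells. An artefact would have to supply most of your calls, which is very unlikely.

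Using the donor's other sites as references could hide a hotspot mutation shared by nose and eyelid. However, separate clones mostly carry different mutations, so this would lose a few calls without creating SBS7.

You can conclude that most of the detected skin mutations arose from ultraviolet exposure during life, almost certainly sunlight, and persisted in epithelial clones. The spectrum is the main evidence, and the sheltered cheek supports it. That holds for these two donors, although it doesn't date the exposure or give a per-cell mutation rate, since detection also depends on clone size.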